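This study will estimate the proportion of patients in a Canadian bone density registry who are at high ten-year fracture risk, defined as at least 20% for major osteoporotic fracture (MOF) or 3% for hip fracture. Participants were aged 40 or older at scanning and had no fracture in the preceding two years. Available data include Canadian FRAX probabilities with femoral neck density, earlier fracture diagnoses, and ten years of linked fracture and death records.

Before applying either cutoff, we will multiply MOF probability by 1.3 for participants with a clinical vertebral fracture or at least two fractures, and hip probability by 1.7 for those with at least two. The MOF factor will be used once per person. All remaining probabilities, including those following a lone hip fracture, will stand. This is necessary because the binary prior fracture input disregards site and number, so raw output would undercount high-risk patients.

Histories will comprise distinct, clinically diagnosed low-trauma fractures at sites other than the skull, neck, hands, ankles and feet. Any such fracture will be entered in FRAX as "yes".

Because the factors lack external validation, we will assess calibration in each history group by dividing observed ten-year cumulative incidence, with death as a competing event, by mean prediction. If local factors are needed, we will estimate these ratios from unadjusted scores in a random two-thirds, retain those whose confidence intervals exclude one, and confirm that adjusted ratios approach one in the remainder. A sensitivity analysis will use unadjusted probabilities.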